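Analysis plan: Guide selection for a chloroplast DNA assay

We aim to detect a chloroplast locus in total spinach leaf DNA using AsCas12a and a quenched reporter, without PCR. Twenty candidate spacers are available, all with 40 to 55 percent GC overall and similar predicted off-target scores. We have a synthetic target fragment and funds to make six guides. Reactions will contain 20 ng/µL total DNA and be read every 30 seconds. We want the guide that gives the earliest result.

Selection will rest on seed composition and on speed amid unrelated DNA. Similar off-target scores do not imply similar speed, because background slows guides to severalfold different degrees even when sites with a PAM and matching seed are equally frequent.

We will tabulate purine, GC and uracil fractions for the eight PAM-proximal bases of each guide. Candidates with five or more purines will lead, ordered by increasing GC. Uracil-rich and other pyrimidine-rich seeds will be placed last, as they are usually delayed most. Matches to abundant spinach repeats will count against a candidate.

The top six will be assayed in triplicate on a fixed amount of fragment, both alone and with 20 ng/µL target-free background DNA. After subtraction of no-target wells, the primary endpoint will be time to half plateau with background. The secondary endpoint, robustness, will be that time divided by its value without background.

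Evidence for the ranking is modest and does not cover very scarce targets. We will therefore predict no rates from composition and will confirm the winner in leaf extracts.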